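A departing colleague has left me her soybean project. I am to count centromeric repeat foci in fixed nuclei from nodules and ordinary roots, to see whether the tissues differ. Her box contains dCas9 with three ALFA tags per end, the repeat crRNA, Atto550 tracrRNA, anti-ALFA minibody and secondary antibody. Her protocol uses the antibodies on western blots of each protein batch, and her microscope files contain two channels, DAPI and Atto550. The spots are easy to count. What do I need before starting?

Seeing three tags per end makes me wonder about recloning. That layout matters when nuclei are stained with minibody and a fluorescent secondary. In that case brightness climbs almost proportionally from three to twelve tags, and I would choose six per end for about double the signal. I would avoid twelve per end, which labels worse, and would expect nothing from short linkers.

But where does the light in these images come from? It comes from Atto550 on the guide. The antibodies only ever touch the blots. Each bound complex brings its labelled RNA however many ALFA copies it carries, so longer arrays would add no fluorescence. The existing protein is fine, and I can follow the ordinary procedure.

1. I will check the stock on a blot as she did, to make sure it has not degraded.
2. I will prepare fixed nuclei from both tissues in parallel, using several plants, so that handling differences do not pass for biology.
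3. I will anneal the crRNA with the labelled tracrRNA and assemble the complex with dCas9 at her working concentrations.
4. I will bind it to the nuclei, wash and post-fix, keeping the slides away from light. No DNA denaturation is needed.
5. I will include a slide with labelled tracrRNA and protein but no crRNA, to reveal any spots that do not depend on targeting.
6. I will dehydrate, air-dry and mount with DAPI.
7. I will collect image stacks through whole nuclei with the same settings for both tissues, avoiding saturation.
8. I will count foci using one detection rule, with tissue labels hidden, and summarise the counts for each plant before comparing tissues.

If a batch looks faint, I will check fixation, guide quality and complex assembly. Nothing here calls for a new plasmid, so I can begin with what is in the box.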